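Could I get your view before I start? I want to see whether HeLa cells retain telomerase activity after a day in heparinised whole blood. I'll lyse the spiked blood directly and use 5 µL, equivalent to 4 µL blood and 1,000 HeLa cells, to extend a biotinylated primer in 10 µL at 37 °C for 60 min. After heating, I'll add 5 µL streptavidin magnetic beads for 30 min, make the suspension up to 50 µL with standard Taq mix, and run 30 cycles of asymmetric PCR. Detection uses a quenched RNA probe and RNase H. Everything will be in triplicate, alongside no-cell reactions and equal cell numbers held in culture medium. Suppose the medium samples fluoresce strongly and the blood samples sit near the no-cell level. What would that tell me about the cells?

Let's work out what reaches the PCR. We add beads, but never pull them down or wash them, so all 4 µL of blood ends up in 50 µL, or 8% by volume. Standard Taq commonly fails below 1% blood.

Roughly, blood with 150 mg/mL haemoglobin and 15 U/mL heparin leaves us 12 mg/mL and 1 U/mL in the reaction. Both are around ten times inhibitory levels or more, and heating removes neither haem nor heparin. The pigment will also absorb some of our fluorescence. Our medium samples escape all this, so their brightness offers no reassurance.

One step earlier, the extension contains 40% blood, where heparin and released RNases could impair telomerase after lysis. That loss is less certain, but washing afterwards would not repair it.

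So the result would tell us essentially nothing about the cells, because we expect it even if they remain fully active. We should capture the beads magnetically, discard the supernatant and wash several times before PCR. We then compare the day-old samples with HeLa cells added to blood just before lysis, and spike ready-made extension product into blood lysate to check recovery and amplification. If only the product spike works, we should isolate and wash the cells before lysing them.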